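Seeing normal amounts of cytomegalovirus bound to ice-cold cells, a hasty reader would declare that an inhibitor spares attachment. At body temperature, however, the same inhibitor can reduce the particles retained, possibly because cold binding misses a later, firmer grip. Success at a preliminary stage cannot vouch for a more exacting one.

**Exercise**

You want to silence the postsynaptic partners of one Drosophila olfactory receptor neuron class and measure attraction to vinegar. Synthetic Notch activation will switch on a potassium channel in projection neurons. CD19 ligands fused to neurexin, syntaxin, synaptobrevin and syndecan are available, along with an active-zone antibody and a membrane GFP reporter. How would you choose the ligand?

**Solution**

The tempting criterion is active-zone staining, but reaching the synapse, like binding on ice, is only preliminary. The exacting requirement is to activate partners alone. A ligand that fails it would silence bystanders, and you would credit their behavioural role to your circuit.

Neurexin and syntaxin fusions can be presynaptically enriched and still activate non-partners, probably through residual ligand outside synapses. Synaptobrevin and syndecan are better starting points, a fact that staining cannot predict. Because results conflict across laboratories, test them yourself. Substitute GFP for the channel and express the receptor in projection neurons across many glomeruli. Count labelled uniglomerular neurons with dendrites outside the donor glomerulus. Discard ligands that exceed driverless controls, and run the behaviour with one that still labels the expected partners.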